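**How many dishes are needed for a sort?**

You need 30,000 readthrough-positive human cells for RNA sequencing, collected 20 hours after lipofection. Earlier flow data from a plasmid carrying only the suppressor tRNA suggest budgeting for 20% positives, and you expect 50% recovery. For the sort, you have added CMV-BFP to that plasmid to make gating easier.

**Likely problem:** The old percentage may leave you short. A strong Pol II cassette can cut the fraction showing activity from a neighboring Pol III gene severalfold, whether tandem or convergent, while marker signal and positive-cell brightness look normal.

**Remedy:** Supply BFP on a separate plasmid and verify readthrough. If you keep the combined construct, provisionally assume tenfold fewer positives. Harvest equals target divided by the product of positive fraction and recovery, so 30,000 / (0.02 × 0.5) requires three million cells. Replace that rough margin with a pilot's positive fraction among all live cells.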